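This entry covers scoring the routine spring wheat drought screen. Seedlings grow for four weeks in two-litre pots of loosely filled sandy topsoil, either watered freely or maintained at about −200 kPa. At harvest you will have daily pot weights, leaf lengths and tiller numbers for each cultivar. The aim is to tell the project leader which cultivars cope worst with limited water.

1. Probe wet and dry pots with a 2 mm, 30° cone penetrometer, because this much drying can harden even loose loamy sand from about 0.3 to 1 MPa.
2. Flag readings near or above 0.75 MPa, which reduces leaf length and tillering despite plentiful water.
3. If flagged, regrow the cultivars in wet sand, unloaded or weighted to 0.75 MPa. Similar rankings of stressed-to-control leaf length suggest, indirectly, that the screen mainly measures sensitivity to root impedance.
4. Meanwhile, report only "sensitive to soil drying", because water shortage remains unproven.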